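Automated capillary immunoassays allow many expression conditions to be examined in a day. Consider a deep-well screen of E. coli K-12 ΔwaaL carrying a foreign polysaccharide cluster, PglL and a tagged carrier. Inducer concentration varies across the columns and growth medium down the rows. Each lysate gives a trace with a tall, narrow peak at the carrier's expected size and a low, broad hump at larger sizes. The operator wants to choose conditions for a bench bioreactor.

Such traces arise because the tag antibody detects the carrier with or without sugar. Bare protein forms the sharp peak, while conjugates of varying chain length spread into the hump. With both signals in the linear range, subtract the baseline and integrate the entire hump as G and the sharp peak as U. The glycosylated fraction is G/(G+U). Establish the hump's identity with glycan-specific serum and a lysate lacking PglL.

Choosing the best well is tempting, but every well shares one host, so the screen cannot reveal a limit imposed by that host. Although K-12 makes no O-antigen, it retains genes for doing so, and these can depress foreign glycosylation even when the ligase is gone. In susceptible systems they can cost about an order of magnitude in sugar yield. Other systems tolerate them, and a high measured fraction is good reason to leave the strain alone.

When the fraction is low, check which native genes remain and confirm foreign glycan synthesis by immunostaining a ligase-positive host. Then, before screening more conditions, try removing the five genes from wbbH through wbbL by lambda Red recombination and marker excision. Leave wecA and necessary precursor genes in place.

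Make host the factor in the next plate. Give both strains identical plasmids, induce with 1 mM IPTG at an OD600 of 0.6-0.8, and grow for 10-12 hours at 30 °C. Prepare samples identically, since whole-cell and purified material need not give the same fraction. Also determine purified conjugate sugar per litre in pilot cultures, because lower carrier expression can inflate the ratio. Plan reactor and column capacity from the final host's yield. Persistently low conversion calls for a look at glycan supply and expression balance.

Support for the deletion comes from few systems, and competition for precursors is only one possible explanation. The paired comparison shows whether it helps, or instead removes an enzyme the foreign pathway was using.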